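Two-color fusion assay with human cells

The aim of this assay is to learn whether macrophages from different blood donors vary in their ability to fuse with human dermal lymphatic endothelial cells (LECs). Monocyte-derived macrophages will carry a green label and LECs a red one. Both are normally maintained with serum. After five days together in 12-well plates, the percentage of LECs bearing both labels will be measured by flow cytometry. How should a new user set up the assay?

1. Compare two media before comparing donors. Mouse RAW264.7 macrophages paired with at least one rat LEC line make about 30% of LECs double-positive in serum-free BSA medium, but under 2% in 10% FBS. Whether human cells follow suit is unknown, so using serum alone risks leaving little to measure.

2. Seed co-cultures and LEC-only wells for each medium. The mouse marrow conditions offer a starting point: 50,000 cells of each type in 1 mL of DMEM with 10% FBS. Leave them overnight so that they attach.

3. Rinse the wells three times with DPBS to clear the serum. Give half of them serum-free, low-glucose DMEM with 1% (10 mg/mL) fatty-acid-free, low-endotoxin BSA, and return the rest to 10% FBS.

4. Incubate for five days. Avoid substituting endothelial growth medium or refeeding often, since neither is known to preserve the signal.

5. Stain with Hoechst and a viability dye, and record live LECs and double-positive cells as numbers per well. If these LECs die without serum, the percentage could climb with no additional hybrids.

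6. Image 50–100 double-positive cells alongside the starved LECs grown alone. Look for a single cytoplasm filled with both labels and containing two or more intact nuclei. Flow cytometry cannot settle this, because a macrophage holding red debris is also a live, single, two-color cell.

7. If the red label sits only in puncta or vacuoles, or the gain is only in percentage, report just the hybrids confirmed by imaging. A shorter serum-free period or low serum is then worth testing.

8. Choose one medium for all donors so that their values are comparable. Adopt the BSA medium if it gives more double-positive cells per well and most pass inspection. Otherwise, use whichever tested condition yields the most confirmed hybrids.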